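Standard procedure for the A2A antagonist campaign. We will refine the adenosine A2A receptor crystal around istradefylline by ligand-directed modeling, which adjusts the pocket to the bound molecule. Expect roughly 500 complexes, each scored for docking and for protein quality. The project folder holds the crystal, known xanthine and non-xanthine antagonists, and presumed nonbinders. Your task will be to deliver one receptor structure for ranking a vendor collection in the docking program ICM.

Choose by measured recovery of antagonists across different binding arrangements. For A2A refined and screened this way, some models that reproduce the crystal pose do worse than the unrefined structure, and some with other poses do better.

1. Put both scores on a common scale and direction, weight them equally and keep the best 25 complexes. Leave unusual poses in, since the best screening pocket can be among them.

2. Write a contact list for each complex, noting every residue's hydrophobic, aromatic, ionic and hydrogen-bond interactions with the ligand. This makes the arrangements comparable.

3. Calculate pairwise Jaccard distances, 1 − (shared contacts / contacts present in either), and cut the cluster tree at about 0.6. Similar arrangements then share one place in the screen.

4. Dock the antagonists and nonbinders into each cluster's highest scorer, including clusters with one member. Retain each compound's best of three runs, because searches vary. This approach beats trusting scores alone and usually turns up a model better than the crystal. It also exposes those odd poses that screen almost randomly.

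5. If time permits, screen all members of small clusters, because a runner-up can beat its leader.

6. Always screen the starting crystal identically. Without it, you can't see that a convincing refinement has made things worse.

7. Compare antagonist recovery overall, and by family in the top 1%, 5% and 10%. Refinement shifts family preferences, which a total can conceal.

8. Test any proposed crystal-pose filter, since clustering has not been shown to be the better of the two. Take a few passing models and as many failing cluster leaders. Select each group's best on half the antagonists and nonbinders, then compare them with the crystal on the other half. Bootstrap that half to estimate noise.

9. Deliver the crystal if it wins. Otherwise, keep the filter and deliver its best model if that model wins or ties. If a rejected model wins beyond noise, discard the filter and choose from the cluster leaders.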